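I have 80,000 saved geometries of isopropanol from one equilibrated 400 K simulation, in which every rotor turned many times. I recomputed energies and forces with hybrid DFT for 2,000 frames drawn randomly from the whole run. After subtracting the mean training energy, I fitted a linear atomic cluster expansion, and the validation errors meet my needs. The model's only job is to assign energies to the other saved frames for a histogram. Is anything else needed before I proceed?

Your fit is suitable for that job, and you can keep the mean subtraction.

The energy reference becomes a concern when a body-ordered linear model must predict beyond its data, for example across an unvisited torsional barrier. Its interactions disappear for separated atoms, so centering assigns those atoms the energy of an average intact molecule. The surface can then fall where it should climb. For such work, you would fix the one-body terms to isolated-atom energies.

However, your training frames were drawn randomly from the very collection you want to label. You are interpolating, and the model will generate no new geometries. Held-out errors therefore measure what you care about, and centering may even lower them slightly.

Confirm the energy error on held-out blocks of time, so that neighboring frames do not flatter it, and check that it is small compared with the histogram features you want to resolve. Then predict the remaining frames, add the training mean back, and plot the distribution. Its shape should agree with that of your DFT subset within sampling noise.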